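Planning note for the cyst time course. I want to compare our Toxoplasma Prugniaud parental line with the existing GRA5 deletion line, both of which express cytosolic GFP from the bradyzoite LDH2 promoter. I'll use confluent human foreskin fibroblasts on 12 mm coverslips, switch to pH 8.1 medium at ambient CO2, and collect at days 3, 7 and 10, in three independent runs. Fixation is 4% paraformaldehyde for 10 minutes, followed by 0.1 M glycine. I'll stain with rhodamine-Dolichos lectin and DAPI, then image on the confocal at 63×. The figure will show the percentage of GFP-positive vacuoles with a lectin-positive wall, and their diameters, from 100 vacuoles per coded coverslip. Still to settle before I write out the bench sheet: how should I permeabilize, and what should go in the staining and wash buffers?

Let's start with what has to stay on the coverslip. Our GFP is soluble, so losing it would change which vacuoles we count. Ten minutes in 4% paraformaldehyde normally holds it well in a monolayer, and the glycine just quenches leftover aldehyde. Methanol or acetone could dim the GFP and shrink the cysts we want to measure, so we'll use a detergent.

The lectin then has to cross the host membrane and the membrane around the cyst. Saponin is reversible and depends on cholesterol, so access could be uneven, whereas Triton opens both reliably. Could Triton wash away a weaker wall in the GRA5 deletion? Dolichos mainly binds sugars on CST1, a large wall glycoprotein that we will already have crosslinked, and nothing here suggests it would escape fixation in the mutant. We also don't need to penetrate the cyst interior, since the wall is peripheral and GFP needs no antibody.

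On its way to the wall, the lectin could bind something in our buffer instead. It recognizes N-acetylgalactosamine, so glycoproteins in serum or milk may compete, while purified BSA is essentially unglycosylated. It also relies on bound metal ions, so we'll include calcium and leave out EDTA. The alkaline medium is gone by this stage and won't affect binding or fluorescence. Once Triton has opened the membranes they stay open, so the washes need no detergent.

We can be confident in the standard procedure here. After the glycine, we'll permeabilize with 0.2% Triton X-100 in PBS for 10 minutes at room temperature, rinse, and block for 30 minutes in 3% BSA. From the block onward, our base buffer is ordinary PBS with calcium and magnesium. We'll stain for an hour in the dark in 1% BSA with a typical 10 µg/ml lectin and 1 µg/ml DAPI, then wash three times for five minutes in the base buffer and mount.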